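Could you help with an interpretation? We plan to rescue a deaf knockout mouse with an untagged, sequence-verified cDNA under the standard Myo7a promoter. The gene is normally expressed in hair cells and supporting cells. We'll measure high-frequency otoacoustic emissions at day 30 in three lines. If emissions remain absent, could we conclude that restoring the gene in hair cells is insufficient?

A tag or cloning error is the usual suspect, but your cDNA is untagged and verified.

Your inference also requires the treatment to arrive in all the relevant cells. Wherever some are bypassed, their importance can be wrongly dismissed. In cultures given several plasmids, for instance, many cells showing one don't express the rest, for unknown reasons, and counting them understates what complete cells produce.

Your emissions depend on basal outer hair cells. If these go unrescued, you could blame supporting cells without justification.

So no, you couldn't. This promoter reproduces only the canonical isoform, which is abundant in inner hair cells, lower in apical outer hair cells and nearly absent from basal ones, even at day 30. Basal MYO7A apparently starts elsewhere in the gene. Replace the promoter, perhaps with Myo15 elements, check that onset is early enough, and confirm your protein in basal outer hair cells before interpreting emissions.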